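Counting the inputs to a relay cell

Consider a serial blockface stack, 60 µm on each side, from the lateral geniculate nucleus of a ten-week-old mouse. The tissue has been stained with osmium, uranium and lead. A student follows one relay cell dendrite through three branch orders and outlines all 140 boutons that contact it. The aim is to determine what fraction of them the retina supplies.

Pale mitochondria identify candidates only. Interneuron dendritic terminals (F2 boutons) can be equally pale and equally large, so appearance alone may inflate the count.

Inspect every pale or ambiguous bouton, of any size, over its whole surface. Classify it as F2 if it also receives a synapse or traces back to a dendrite with presynaptic sites. If R remaining candidates have axons with consistently pale mitochondria and U stay unresolved, the putative fraction is R/140 to (R+U)/140.

Because laboratories report differing results, measure how often pale boutons are F2 in your own stack.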